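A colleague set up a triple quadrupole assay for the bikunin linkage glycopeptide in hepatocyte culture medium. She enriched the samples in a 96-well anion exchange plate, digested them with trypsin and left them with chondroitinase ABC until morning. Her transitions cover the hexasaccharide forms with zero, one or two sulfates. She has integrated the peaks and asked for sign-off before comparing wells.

I would hold the sign-off, because the assay assumes complete digestion and cannot reveal a failure. Nucleic acids from the medium bind the same plate and can slow chondroitinase until octasaccharides become the principal product. Those ions fall outside her transitions, and reprocessing cannot recover what was never acquired.

She should repeat the preparation with a nuclease ahead of the lyase. The desalted eluates need two hours with benzonase at 37 °C, buffered at pH 8.0 with 50 mM Tris-HCl plus 2 mM MgCl2 and 1 mM CaCl2. Heating and an ultrafiltration wash come next, and chondroitinase comes last.

She should also monitor longer remnants. For charge z, each extra disaccharide moves the precursor up by 379.1115/z, or 459.0683/z if it brings a sulfate. A pilot should cover up to four extra units while retaining the original transitions.

How strongly hepatocyte samples are affected is uncertain. Paired wells prepared with and without benzonase will show whether signal moves from the longer forms into the hexasaccharide channels.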